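A detergent control is supposed to show that an assay's signal comes from vesicles, by destroying them. But when the assay counts objects bearing two surface proteins, Tween-20 can push the count up. Probably each vesicle breaks into several pieces that still qualify.

My other reading concerns extracting bacterial DNA with alkali. Since this parts the strands, I would have ruled it out for sequencing chemistry that works on intact pairs. Some cleaned extracts work well anyway, for unexplained reasons. Both times I would have confused damage to the specimen with loss of the signal.

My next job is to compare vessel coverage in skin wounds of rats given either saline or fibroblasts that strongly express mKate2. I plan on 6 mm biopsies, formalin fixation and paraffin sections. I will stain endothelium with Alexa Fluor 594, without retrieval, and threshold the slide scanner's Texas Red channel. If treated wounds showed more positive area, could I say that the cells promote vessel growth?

I am again counting on rough treatment to silence something, when the detector needs only one durable piece of it. Wax processing stands where detergent and alkali stood, and the reporter could be what remains, though by different chemistry. As with the vesicles, my supposed blank might be bright. Fibroblasts would then be scored as vessels, in the treated group alone.

So I couldn't claim growth yet. Native mKate2 can survive formalin, embedding and dewaxing in mouse airway, and it passes the same filters as Alexa Fluor 594. Rat skin needs its own check. I will scan DAPI-only sections of treated and saline wounds of equal age, at one exposure, looking for extra red cell bodies. If they are present, I will stain vessels on fresh sections with Alexa Fluor 647, and require almost no area in that channel from an unstained treated wound.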